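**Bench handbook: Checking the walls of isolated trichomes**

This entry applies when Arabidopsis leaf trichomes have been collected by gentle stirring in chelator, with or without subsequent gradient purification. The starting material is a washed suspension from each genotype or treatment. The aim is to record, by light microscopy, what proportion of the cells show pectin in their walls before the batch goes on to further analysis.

1. **Allow at least one hour for Toluidine Blue O staining.** Five minutes serves for vortexed trichomes but leaves most stirred ones looking negative, even after a gradient. Slow entry through undamaged walls is the likely, though unconfirmed, cause.
2. Combine 20 µL of suspension in phosphate-buffered saline with 20 µL of 0.02% (w/v) aqueous dye, and incubate in darkness. Cut the pipette tip so that the branched cells can pass.
3. For new material, sample at 5, 30, 60 and 120 minutes, because no minimum has been established. Apply one time at which every group has reached its plateau, so that permeability is not mistaken for composition.
4. Run a vortexed aliquot to verify the dye, and a Ruthenium Red aliquot to detect pectin independently.
5. Mount in water and count pinkish purple cells as positive under bright field. List faint and clear cells separately, since they may be incompletely stained.
6. Investigate depletion chemically if both Ruthenium Red and the long stain are weak. Early paleness alone is no reason to discard a batch.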